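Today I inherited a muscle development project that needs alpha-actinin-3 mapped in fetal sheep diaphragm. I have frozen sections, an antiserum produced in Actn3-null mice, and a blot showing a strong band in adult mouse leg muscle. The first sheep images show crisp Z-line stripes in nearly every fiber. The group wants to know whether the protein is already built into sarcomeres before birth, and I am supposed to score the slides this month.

Adult mouse leg cannot tell me what fetal sheep diaphragm expresses. Alpha-actinin-2 also sits at Z-lines, and its presence in the immunized mice does not guarantee that their serum ignores it. If my tissue has mostly that isoform, slight cross-reactivity could draw all these stripes.

So abundance comes first. I will blot diaphragm of the same fetal age beside adult fast muscle and probe for each actinin, beginning with 25 µg of lysate and 2–8 ng of purified standards, then adjusting to bracket the bands. The muscle isoforms run almost together, so I need independently validated antibodies to tell them apart.

Lacking knockout sheep, I will verify separate knockdowns in myotubes from this tissue, then blot and stain them alongside controls. Signal that survives removal of alpha-actinin-3 but follows alpha-actinin-2 belongs to the latter. In that case, I will adsorb against purified alpha-actinin-2 and retest.

If the target is undetectable, I cannot declare it absent, but I will need another stage or muscle for localization. Today I can record only that the serum labels Z-lines.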